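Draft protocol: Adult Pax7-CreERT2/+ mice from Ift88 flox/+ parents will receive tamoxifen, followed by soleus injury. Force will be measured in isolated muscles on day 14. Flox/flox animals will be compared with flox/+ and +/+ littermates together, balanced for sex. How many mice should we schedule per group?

Comments: Part of the reference group is partly treated, which can use up the difference on which a power calculation depends. In narcoleptic mice, a brainstem cannula plus vehicle can leave so few attacks that detecting suppression by a drug takes far more animals.

Here, two thirds of controls lose one Ift88 allele. In adult muscle stem cells that alone can reduce ciliation and regeneration, plausibly in soleus too. If heterozygotes had half the knockout deficit, you would need 2.25 times as many mice, or risk a false negative.

1. Restrict controls to tamoxifen-treated, Cre-positive +/+ littermates.
2. Pilot soleus force and ciliation, keeping heterozygotes separate to check for partial loss.
3. Calculate n ≈ 16(SD/difference)² from the +/+ and knockout groups.
4. Breed about 8n pups, with one parent carrying a single Cre allele.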